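Glance at stem cells a day after thawing, see nearly all alive, and you might declare the freezing a success. You could be wrong. Over the next few days growth can stall and deaths mount, probably from delayed damage caused by rapid cooling.

Or take algae after months in storage. A quick fluorescence reading suggests that their photosynthetic apparatus is efficient, yet under sustained light they may move no detectable electrons. In each case, looking ready has been mistaken for performing. Now try a scheduling problem.

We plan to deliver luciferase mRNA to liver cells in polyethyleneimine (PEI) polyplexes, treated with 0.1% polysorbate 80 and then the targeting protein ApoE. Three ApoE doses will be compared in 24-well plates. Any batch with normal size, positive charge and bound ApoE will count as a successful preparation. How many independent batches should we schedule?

Notice that success is declared before the particles have done anything, so later failures go uncounted. The buffer measurements are our early viability or quick fluorescence, and delivery is our growth or electron flow. We could replicate inactive batches beautifully and conclude that ApoE dose is irrelevant.

With siRNA polyplexes, this precoat can abolish uptake despite normal size and charge and increased ApoE binding. With mRNA, we can only suspect it.

So schedule a pilot first. Compare uncoated, polysorbate-only, polysorbate-plus-ApoE and directly coated particles by uptake and luciferase output. Make direct coating your default, using 12.5 µg/mL ApoE for an hour. Then calculate batch numbers from the pilot's variability, allowing for a small effect: with siRNA, PEI gains only about 15% in uptake, while a hydrophobic polymer gains nearer 70%.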